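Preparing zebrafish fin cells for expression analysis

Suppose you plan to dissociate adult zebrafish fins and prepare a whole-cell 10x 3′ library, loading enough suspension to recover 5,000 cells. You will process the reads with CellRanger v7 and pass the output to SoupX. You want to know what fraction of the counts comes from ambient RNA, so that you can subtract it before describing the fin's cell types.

SoupX's estimate can depend on which barcodes are counted as cells. In some whole-cell insect libraries, CellRanger admits surplus low-UMI barcodes that raise the estimate, and an overestimate removes too many counts. Whether fin libraries behave this way is unknown, so test yours before subtracting anything.

Run SoupX on the default calls, then on the top 7,000, 6,000 and 5,000 barcodes ranked by UMI count. Uniformly low estimates, within the usual 0–10%, call for no cap. Uniformly high ones should send you to real contamination or marker choice.

If the estimate drops and levels off, examine the excluded barcodes. Distinct markers could indicate real RNA-poor cells, so first try retaining such barcodes while estimating contamination from confident cells.

If they have no such markers, rerun `cellranger count` with `--force-cells=6000`, about 20% above expected recovery. Plot log UMIs per barcode, and raise the cap if the low peak has disappeared. Then remove what remains of that peak at this library's trough, apply quality filters suited to fin tissue, and annotate the corrected cells.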